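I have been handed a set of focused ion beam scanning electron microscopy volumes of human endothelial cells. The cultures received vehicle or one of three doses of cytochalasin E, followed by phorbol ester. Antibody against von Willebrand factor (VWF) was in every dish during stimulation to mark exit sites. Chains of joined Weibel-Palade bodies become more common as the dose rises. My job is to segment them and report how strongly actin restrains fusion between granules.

Before segmenting, I need the same doses without antibody during stimulation, with external VWF labelled after fixation and no permeabilisation. Sharing antibody across dishes does not cancel its effect. Cytochalasin alone leaves fused granules open for minutes without increasing cumulative fusion, so persistence cannot explain these chains. The large rise comes when antibody also traps the cargo, probably stalling clathrin-mediated membrane retrieval. At each dose I will calculate the joined fraction of fused granules, treated minus vehicle. The antibody-free difference is the drug's own effect, and any extra difference with antibody is the interaction.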